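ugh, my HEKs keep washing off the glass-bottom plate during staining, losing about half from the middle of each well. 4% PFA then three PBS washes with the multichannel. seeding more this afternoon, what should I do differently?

Coat the glass before you seed this afternoon. HEKs grip bare glass poorly, and loss from the middle suggests the multichannel jet is knocking them off. Cover the glass with 0.1 mg/mL poly-D-lysine for an hour at room temperature, rinse three times with sterile water, and let it dry in the hood. Poly-L-lysine also works. Aim for 60 to 70% confluence at fixation, ideally after 36 to 48 hours, since crowded HEKs peel off in sheets.

At fixation, skip any PBS rinse and add an equal volume of warm 8% PFA straight to the medium for 15 minutes. If you only have 4%, remove most of the medium and add it gently. Wash with room temperature PBS containing calcium and magnesium, dispensing slowly against the wall. Remove liquid by pipette from the edge, leaving about 30 to 50 µL in a 96-well plate, because the centre dries first when a well is emptied.

Check one well before fixation and after each wash to see when they go. If they still lift, try fibronectin at 10 µg/mL for an hour at 37 °C on the next plate.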